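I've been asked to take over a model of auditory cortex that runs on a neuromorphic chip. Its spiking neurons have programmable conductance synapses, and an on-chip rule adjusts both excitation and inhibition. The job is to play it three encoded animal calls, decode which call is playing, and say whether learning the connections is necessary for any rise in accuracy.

Scrambling the weight memory and stopping learning would be easy, but failure afterwards wouldn't establish necessity. Software integrate-and-fire networks doing easy three-way classification collapse under that treatment, while untrained ones given the same strengthened inhibition get almost the full benefit. I don't know that this recovery carries over to our chip, so I need to measure it here.

First I'll read out the synaptic settings before and after learning. Strength is average peak conductance, with weights applied, times decay constant times the absolute distance from rest to reversal potential. The balance g is inhibitory strength divided by excitatory strength.

Next comes the run that matters most. I'll load a new random draw from the initial weight distribution, with inhibitory entries multiplied by g(final)/g(initial) and the learning rule disabled. I'll replay the same calls to the initial, trained and rescaled configurations, refit the decoder every time, and test on withheld responses for several seeds.

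If rescaling gets most of the rise, my report will say that this share needs no learned connections.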